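How far can I trust a number learned on something else? I have been reading about Bradyrhizobium swimming through soft agar. Judged by how cloudy broth looks, the clear zone beside a colony should be nearly empty, yet it teems with cells. Possibly thin, hazy agar conceals more than broth does.

Chemists have a similar trouble with copper, which strips sulfur from sediment extracts. Fine powder destroys certain pesticides, so they expect losses from coarse, well-rinsed granules too. These largely spare the pesticides, probably because they expose less surface. Each expectation depends on a property that has changed.

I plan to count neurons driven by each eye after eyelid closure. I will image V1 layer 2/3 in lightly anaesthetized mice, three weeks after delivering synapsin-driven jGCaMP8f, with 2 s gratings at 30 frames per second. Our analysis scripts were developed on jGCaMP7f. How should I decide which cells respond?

Any cutoff in those scripts comes from another material, and would make me read the new one as though it were the old. jGCaMP7f is my broth or powder. Its amplitude floor would discard real responses, particularly the weaker eye's, making binocular cells look monocular.

I couldn't have guessed the direction: jGCaMP8f is better for single spikes, yet reaches only about 0.4 times the grating peak at 30 Hz. Frames miss its brief maxima, and it probably builds up less. I will remove any inherited floor and test each eye for an evoked increase by one-way ANOVA at P < 0.01. Normal counts will come from undeprived jGCaMP8f mice with identical stimuli, frame rate and trial numbers.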